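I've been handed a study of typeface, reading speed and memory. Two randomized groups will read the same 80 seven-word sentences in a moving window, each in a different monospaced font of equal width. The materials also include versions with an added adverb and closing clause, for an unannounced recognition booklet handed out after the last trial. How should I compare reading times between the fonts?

Short and long versions of the same items make me pause, since the pace of one step can depend on the size of the task around it. Lengthened sentences in a moving window can have their original words read some 25% faster, even when recall is demanding. Readers possibly ration time according to the masks.

Whatever the mechanism, though, the extra length has to reach them before or during the timed reading. Here it exists only in a booklet that they neither see nor expect until the last keypress is recorded. Every timed sentence has seven words.

I'll make the standard comparison, then. I'll model log reading times by font and trial, with random effects for participants and items, and interpret the font coefficient directly as the effect of typeface.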